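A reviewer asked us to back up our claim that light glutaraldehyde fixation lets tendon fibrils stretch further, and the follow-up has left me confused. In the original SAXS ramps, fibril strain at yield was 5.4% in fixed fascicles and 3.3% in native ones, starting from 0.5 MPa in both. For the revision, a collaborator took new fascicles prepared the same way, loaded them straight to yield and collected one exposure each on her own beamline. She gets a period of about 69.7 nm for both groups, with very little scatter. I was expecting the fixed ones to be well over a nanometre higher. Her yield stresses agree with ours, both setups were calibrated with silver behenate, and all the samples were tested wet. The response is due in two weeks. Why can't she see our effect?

Her result may agree perfectly with yours. You measured strain relative to each fascicle's starting period, whereas she measured only the final period. Working backwards from 69.7 nm, your strains imply starting values of 67.5 nm for native fascicles and 66.1 nm for fixed ones. The first is typical of wet tendon, and the second is plausible because glutaraldehyde can shorten the period. The gap you expected would appear only if both groups started at the same value.

Go back to your original fits today and extract the absolute periods at 0.5 MPa and at yield. If the fixed group starts about 1.3 nm lower and both finish near 69.7 nm, the discrepancy is resolved and she has independently reproduced your endpoint. A calibration offset would move both her groups together, so it couldn't hide the effect.

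That would change the interpretation, though. Fixed fibrils would stretch further from a shorter starting length, and the extra strain could simply be recovery of the fixation shrinkage. If confirmed, you could write: "Fixation shortened the D-period at preload and increased fibril strain at yield, while the period at yield was similar in both groups." Plot both periods for each fascicle with her values alongside. Report the group difference in each period with a confidence interval, keeping percentage strain secondary. Also plot fibril stress against absolute period and give any stiffness as the maximum slope in MPa/nm, which needs no baseline. A common yield period is interesting, but doesn't by itself prove a structural limit or equal molecular strain.

If your starting periods turn out to be equal, compare timing and loading rate next. Fibrils relax during a hold, so an exposure taken after stopping can read lower than one taken during a ramp. Her load traces will show how much stress was lost. Then run her images through your own fitting, using the same diffraction order.

If she can get more beamtime, ask for about five fascicles per group, each measured at 0.5 MPa and at yield without stopping. Otherwise, confirming the shorter baseline in your existing data should be enough for the response.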